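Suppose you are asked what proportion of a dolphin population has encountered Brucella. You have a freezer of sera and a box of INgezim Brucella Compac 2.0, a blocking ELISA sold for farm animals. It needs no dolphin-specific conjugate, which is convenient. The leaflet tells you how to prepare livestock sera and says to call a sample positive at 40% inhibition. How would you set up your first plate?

Most of you would follow the leaflet, and you would overestimate exposure. The assay only sees that its own antibody failed to bind, and concentrated dolphin serum apparently gets in the way even in unexposed animals. At 1:5, expect something like one clean dolphin in five to look positive. At 1:10, some still will.

So put 5 µL of serum into 95 µL of diluent, making 1:20, and leave the threshold at 40%. The unwanted blocking should now fall below the line while real antibody still registers. Halve the concentration again and you start losing infected animals.

That setting rests on few confirmed cases, so treat it as provisional and learn to verify it. Get sera from culture-positive dolphins. Get dozens more from dolphins under human care with no wild contact, no compatible illness and earlier negative serology. Run both groups in duplicate at 1:5, 1:10, 1:20 and 1:40. For percent inhibition, divide each optical density by the negative control's, subtract that from one, and multiply by a hundred. Discard every dilution that flags a negative, and from the rest take the one that catches the most infections.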